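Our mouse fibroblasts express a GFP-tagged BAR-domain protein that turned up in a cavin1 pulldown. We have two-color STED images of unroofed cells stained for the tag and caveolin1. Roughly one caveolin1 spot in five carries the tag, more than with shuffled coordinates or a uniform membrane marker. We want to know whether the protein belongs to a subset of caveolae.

1. Repeat the staining with clathrin as a third color in the same sample. Caveolae often adjoin clathrin, so proteins on its rim can look caveolar and pass both existing controls.
2. Score each caveola for tag signal and distance to clathrin, because true partners and clathrin proteins can both give 20% overlap.
3. Compare near and distant caveolae, splitting at 100–150 nm from the clathrin edge. Vary this cutoff, since it is unvalidated.
4. Require above-chance signal at distant caveolae, where clathrin cannot explain it. Otherwise, record the association as unproven.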